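A 40 kDa band appears on blots of focal adhesion kinase after some cells suffer DNA damage. It looks like a broken-off tail, but is a newly made protein of matching size that binds the same antibody. It even appears in cells lacking the kinase.

In toxin monitoring, a minor form of microcystin can read high because its isomers have the same mass and leave the column alongside it. Fragments specific to each expose the mixture. In both assays, the measured property belongs to more than the target.

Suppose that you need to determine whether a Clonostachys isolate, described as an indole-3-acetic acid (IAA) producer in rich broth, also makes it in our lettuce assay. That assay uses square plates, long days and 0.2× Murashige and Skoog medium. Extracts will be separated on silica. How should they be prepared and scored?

A separation leaves anything of equal mobility under one label. Your spot corresponds to the band or peak, and other fungal metabolites to the hidden species, so IAA may be overcalled.

In Trichoderma, such a metabolite occurs, and known producers can lack detectable IAA in dilute plant medium. The latter is unexplained. Treat both as possibilities in Clonostachys, and check as follows.

1. Grow it in liquid assay medium and potato dextrose broth, each with and without 10 mM tryptophan, including uninoculated controls.
2. Extract at pH 3 with ethyl acetate in darkness, run beside IAA, and spray with van Urk–Salkowski reagent.
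3. Require matching position and colour, and strengthening with tryptophan.
4. Test extracts on DR5::GUS auxin reporter seedlings. Report probable production in assay medium only if that extract passes every test.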